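Can a variant pass every quality filter and still be false? Virus sequenced from blood prepared for feeding mosquitoes sometimes shows a surplus of rare G-to-U changes, probably caused by oxidation. They are read cleanly and counted as diversity. What exposes them is that one kind of substitution is overrepresented.

The general difficulty is that a search for rarities also gathers the method's own errors, which may be recognizable only in bulk.

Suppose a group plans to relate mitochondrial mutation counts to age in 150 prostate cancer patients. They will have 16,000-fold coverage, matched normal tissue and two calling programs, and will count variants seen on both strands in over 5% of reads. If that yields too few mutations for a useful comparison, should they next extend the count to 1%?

That move would admit fainter exceptions from a huge number of ordinary observations. Even if very few of those observations mislead, they may furnish most of the gain. Like the false viral variants, systematic misreadings of tumor DNA could look excellent individually, with 160 reads behind a 1% call. The group would see its counts rise and believe it had gained power, while any real age trend might be obscured.

Tumor mitochondrial calls at 1–5% can retain artifacts through all these safeguards. Their mark is excess T>G, of unknown cause, so an oxidation check borrowed from virology would miss them. The next step is to plot all substitution types, by strand, at 3–5%, 2–3% and 1–2%. The group should descend only as far as every band resembles the calls above 5%. If T>G climbs and strand bias weakens from the first band, the cutoff stays at 5%.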